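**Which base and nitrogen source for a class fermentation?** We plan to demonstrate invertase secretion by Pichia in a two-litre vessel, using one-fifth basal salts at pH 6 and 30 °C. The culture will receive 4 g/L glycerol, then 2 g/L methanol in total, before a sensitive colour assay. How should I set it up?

**Accepted answer.** Whenever a recipe is diluted, compare supply with demand, since exhausting one nutrient can masquerade as poor productivity. Dense Pichia cultures in these salts need about 5 g/L ammonium chloride at the start, even with ammonia control. Otherwise proteolysis, probably triggered by nitrogen starvation, can wipe out the product from one day to the next.

Exhaustion requires enough growth, though. Your 6 g/L of carbon sources will make only about 3 g/L of dry cells. Setting the pH with ammonia provides around 70 mM ammonium, roughly four times their need. Simply bring the medium to pH 6 with ammonia and leave it on the controller as your only nitrogen source.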